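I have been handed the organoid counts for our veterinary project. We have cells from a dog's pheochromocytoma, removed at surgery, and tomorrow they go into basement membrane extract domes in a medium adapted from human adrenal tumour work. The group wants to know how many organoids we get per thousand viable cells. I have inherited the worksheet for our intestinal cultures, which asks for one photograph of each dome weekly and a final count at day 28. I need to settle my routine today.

That worksheet assumes that organoids stay where I embed the cells. In adult human pheochromocytoma cultures they can turn up outside the gel after a fortnight or so, while cells inside knit together and shrink into a dense lump. I could record a yield of one lump and overlook everything I wanted. The human evidence is slight, and I do not know whether dog cells do this, so I will have to look.

Tomorrow and every week, I will stitch 4× images across the whole floor and up through the gel, marking its starting edge. My sheet gets separate columns for outside organoids, inside organoid-like structures and dense clusters. I will fix a minimum size, discount starting aggregates, and leave clusters out of the yield.

Feeding means looking first, pipetting from an empty patch and examining what I removed. When collecting, I will save medium and floor rinses before dissolving the gel, tube clusters separately, and rescan.

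Day 28 cannot be my verdict either, since human cultures may need five to nine weeks to reach passage.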